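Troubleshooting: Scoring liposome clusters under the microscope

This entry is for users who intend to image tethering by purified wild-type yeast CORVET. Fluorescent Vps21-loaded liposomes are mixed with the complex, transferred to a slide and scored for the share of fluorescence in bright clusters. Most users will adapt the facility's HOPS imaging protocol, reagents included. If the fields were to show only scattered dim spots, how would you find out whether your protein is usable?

The amount of tethering in a sample depends on the lipids as well as the protein. CORVET needs high PI3P in a suitable background, while HOPS accepts a much wider range of membranes. A low-PI3P HOPS mix can therefore leave liposomes dispersed even when CORVET is active, and longer exposures will not help.

1. Remake the liposomes with 10 mol% PI3P. This outperforms 1 or 5 mol%, but treat it as a working level and not a sharp threshold.

2. Replace the background at the same time. Per 100 moles of total lipid, use 37.6 of dilinoleoyl PC, 18 of dilinoleoyl PE, 18 of soy PI, 4.4 of dilinoleoyl PS, 2 of dilinoleoyl PA, 8 of ergosterol, 1 of dipalmitoyl CDP-diacylglycerol and 1 of fluorescent PE. Neither a palmitoyl-oleoyl version nor dilinoleoyl PC/PE alone works, even with high PI3P. It is unclear which additional components matter, so retain every one.

3. Stay close to the conditions known from pelleting assays. Use 100 nm liposomes with one GTP-loaded, prenylated Vps21 per 1,000 lipids, and hold 0.17 mM lipid with 100 nM CORVET at 27 °C for 10 minutes before mounting. The recipe isn't established for giant vesicles or other protein concentrations.

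4. Image buffer-only and Vps21-free samples with identical settings and thresholds. Score only clustering above both as Rab-dependent. This measures tethering and does not establish fusion or behaviour in cells.

5. To economise on PI3P, first run your preferred level beside 10 mol% in this background, balancing with PC. Use a single CORVET preparation, replicate reactions and both controls at each level. The outcome shows whether more PI3P helps, without revealing the mechanism.

6. When neither level produces clusters, check lipid quality, Vps21 loading and CORVET integrity. When both perform equally and clearly above controls, keep the lower level. When 10 mol% clearly wins, make it your imaging standard.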